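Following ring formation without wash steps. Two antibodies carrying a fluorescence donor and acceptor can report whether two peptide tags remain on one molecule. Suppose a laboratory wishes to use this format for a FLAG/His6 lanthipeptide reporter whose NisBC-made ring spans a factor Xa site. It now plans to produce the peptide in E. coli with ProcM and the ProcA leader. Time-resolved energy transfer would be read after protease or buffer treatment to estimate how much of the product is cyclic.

The antibody pair should be chosen after the tags have been matched to the synthetase. It is tempting to preserve a working pair and alter only the leader and enzyme, but ProcM makes no resistant product from this reporter when FLAG is present. Energy transfer then disappears on digestion, just as it would for any linear peptide, and no instrument setting can recover a ring that was never made.

Substitute HA for FLAG, retain His6, and use labeled antibodies against those two tags. The substitution restores detectable cyclization, although some peptide may remain linear.

Produce the HA reporter both with and without ProcM. Choose a dilution at which the undigested signal is strong and proportional to the amount of peptide. Treat matched aliquots with factor Xa or buffer, add the antibodies, and subtract the signal from wells containing no peptide. Percent resistance equals 100 times the digested signal divided by the mock-digested signal. Attribute resistance above the enzyme-free control to ring formation, and adopt the HA/His6 pair for the ProcM work.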